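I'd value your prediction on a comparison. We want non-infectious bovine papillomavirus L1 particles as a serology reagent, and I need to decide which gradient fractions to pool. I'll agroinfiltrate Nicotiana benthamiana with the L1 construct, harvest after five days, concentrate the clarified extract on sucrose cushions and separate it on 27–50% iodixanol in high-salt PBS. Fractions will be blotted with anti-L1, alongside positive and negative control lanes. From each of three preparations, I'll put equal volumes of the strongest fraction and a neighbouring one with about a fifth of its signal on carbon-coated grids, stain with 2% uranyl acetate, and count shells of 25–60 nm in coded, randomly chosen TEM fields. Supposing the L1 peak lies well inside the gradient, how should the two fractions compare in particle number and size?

I'd expect clearly more shells in the strongest fraction, very roughly five times as many, with much the same sizes in both.

L1 that passes through a sucrose cushion and then bands well inside the iodixanol is behaving like assembled material, since free pentamers would mostly be left behind. The blot signal should therefore track particle number. I wouldn't expect exactly fivefold, because blots are only semiquantitative and grids adsorb unevenly, but the ranking should hold in all three preparations.

As for size, plant-made L1 can form small shells of about 30 nm as well as full-sized ones of 50–60 nm, and the small form may well dominate. Adjacent fractions sample the same band, so their distributions should overlap heavily, perhaps with a slight shift in proportions.

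Could you be counting plant or Agrobacterium material instead? Rubisco and ferritin, at about 12 nm, fall below your window. Ribosomes approach its lower edge but look solid and irregular, while membrane vesicles vary in shape and lack capsomeres. To overturn the comparison, convincing lookalikes would have to rival the L1 shells in abundance right at the L1 peak, which is unlikely after this separation. A few miscounted objects would only soften the ratio.

I'd pool the peak with any neighbours of comparable signal, adding the one-fifth fraction only if total yield matters more to you than concentration.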